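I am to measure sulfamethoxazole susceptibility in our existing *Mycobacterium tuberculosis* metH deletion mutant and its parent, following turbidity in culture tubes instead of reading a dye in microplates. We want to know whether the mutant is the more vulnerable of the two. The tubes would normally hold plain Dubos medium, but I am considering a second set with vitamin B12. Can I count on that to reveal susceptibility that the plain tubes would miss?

Yes, for this mutant and this drug I can, provided its drug-free tubes grow. When *M. tuberculosis* lacks working MetH, its B12-dependent methionine synthase, the vitamin makes it far more sensitive to sulfamethoxazole. That is a property of the cells, whichever way I measure growth. With plain tubes alone, I could overlook a weakness that shows up inside macrophages.

I need three dilution series per strain: plain Dubos, Dubos with 0.25–1 µM B12, and the same B12 dose with 1 mM methionine. Each gets a drug-free tube, since B12 alone may suppress growth and a clear tube would then tell me nothing about the drug. The parent keeps me from mistaking the mutant's sensitivity for that of the species.

I expect methionine to reverse the shift partly at most. Trapping of folate in its methylated form is the likely mechanism, but incomplete rescue would not prove it. Nor is it established which B12 dose matches the inside of a cell.

I will run all six series. If B12 lowers the minimum inhibitory concentration at least fourfold, I will report both values and confirm with both strains in macrophages.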